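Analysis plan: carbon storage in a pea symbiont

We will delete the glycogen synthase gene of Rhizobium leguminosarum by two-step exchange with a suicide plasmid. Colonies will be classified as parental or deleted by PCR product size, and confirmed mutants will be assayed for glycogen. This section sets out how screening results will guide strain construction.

Integration will be scored by junction PCR before counterselection, which cannot create a first crossover. Suicide donors can yield no detectable crossovers at the Agrobacterium Chry5 T-DNA, where a replicating donor with selectable, colored markers can recover the deletion. For Rhizobium, that is a reason to check.

Any stall will prompt a no-DNA selection control and a delivery control using a replicating plasmid with matching resistance. Faults will be corrected, and verified integrants resolved conventionally. Given good controls and no integrants, we will stop screening and pilot a marked replicating donor.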